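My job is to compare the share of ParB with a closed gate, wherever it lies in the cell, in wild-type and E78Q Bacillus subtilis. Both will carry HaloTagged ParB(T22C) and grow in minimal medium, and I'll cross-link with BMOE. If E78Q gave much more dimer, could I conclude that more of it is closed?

This is one snapshot of one state, whose abundance depends on leaving as well as entering. That misleads when abundance is read as traffic. Wild-type gates presumably reopen quickly, and E78Q closes largely without parS, so these dimers would misreport chromosome loading.

Both things may well happen in my cells. But I'm asked only what share is closed, anywhere. A reopened clamp really is open, and one shut away from DNA really is shut, so both are counted correctly.

I'll go ahead with 0.5 mM BMOE for 15 minutes on ice, then quench, label and run SDS-PAGE. I'll divide all dimer bands by total ParB, and read a higher fraction as more closed protein.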